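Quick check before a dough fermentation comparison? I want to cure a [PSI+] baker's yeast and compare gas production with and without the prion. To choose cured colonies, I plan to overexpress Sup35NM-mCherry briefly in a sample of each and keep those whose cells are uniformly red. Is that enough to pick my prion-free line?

No. Uncured colonies will usually look uniformly red too, because Sup35NM-mCherry generally fails to reveal existing [PSI+] aggregates despite passing functional tests. You could end up comparing two prion-carrying lines.

Use Sup35NM-GFP, inducing your untreated [PSI+] parent and a known [psi-][pin-] strain beside the candidates. A diffuse candidate counts only if the parent shows clear foci. Any other tag must show them about as often as GFP does and stay diffuse in the negative. Rescore mCherry-picked colonies with GFP, and confirm their status independently in uninduced cells before fermenting.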